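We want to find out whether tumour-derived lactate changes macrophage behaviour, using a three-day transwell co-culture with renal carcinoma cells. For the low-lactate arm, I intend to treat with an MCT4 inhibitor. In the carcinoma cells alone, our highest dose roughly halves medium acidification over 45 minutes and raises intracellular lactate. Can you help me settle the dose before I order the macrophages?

First establish that you have a low-lactate arm at all. As lactate collects inside partly inhibited cells, it can drive secretion back to normal, and your macrophages would then see the same exposure in both arms. Pancreatic cancer lines can behave this way. Experience varies between labs, however: breast cancer and osteosarcoma lines can keep secreting less, and in mouse T cells lactate itself brakes glycolysis. Your dose and intracellular readings cannot tell you which applies, so test your line.

1. Measure intracellular pH (pHi) across doses with calibrated cSNARF1. A 0.1-unit drop, caused by inhibitor or acidified medium, can trim flux by about a fifth and pass for a transport effect.

2. Determine permeability, P. Keeping inhibitor in both solutions, bathe cells in 30 mM lactate for five minutes, then change swiftly to none. Multiply the initial rate of pHi rise by intrinsic buffering capacity, found separately by ammonium steps. Divide by [H⁺]in[lactate]in, using 30 mM × 10^(pHi − bath pH) for lactate. Repeat on day three, as another isoform may take over.

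3. Collect medium early and through about 16 hours, then extend to your three days. Use strong buffering and identical seeding, volume and starting pH. Note medium pH, and take lactate slopes beyond the initial lag.

4. Verify retention through protein lactylation, an indirect marker that needs lactate-supplemented and galactose-fed controls. Challenge the cells with L-lactate too, to learn whether their glycolysis tolerates it.

5. Plot fractional sustained output against fractional P. This is the deciding comparison. Output falling in step with P at unchanged pHi supports export limitation. If pHi falls, map flux against pHi by changing medium pH without inhibitor. Low-chloride medium, which raises pHi at fixed external pH, helps separate internal from external effects.

Choose a dose that keeps output down and pHi steady. If none does, add defined amounts of lactate to macrophages at matched pH instead.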